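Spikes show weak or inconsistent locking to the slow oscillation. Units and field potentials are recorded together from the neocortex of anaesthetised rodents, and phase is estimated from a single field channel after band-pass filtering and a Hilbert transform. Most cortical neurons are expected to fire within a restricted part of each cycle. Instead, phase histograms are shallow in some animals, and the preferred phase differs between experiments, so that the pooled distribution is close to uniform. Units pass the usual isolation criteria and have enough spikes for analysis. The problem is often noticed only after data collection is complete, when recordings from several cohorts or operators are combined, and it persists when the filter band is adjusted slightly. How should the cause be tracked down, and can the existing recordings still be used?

The likeliest cause is that the field channel means different things in different experiments. The slow oscillation reverses polarity across cortical depth, so up states are positive at the surface and negative in deep layers. Varying electrode depth shifts the preferred phase by up to half a cycle, and a channel near the reversal gives small, unreliable waves. An active reference or an inverted amplifier setting can do much the same. Most recordings should be recoverable.

The quickest check is to average the broadband field around up state onsets, detected from pooled multiunit activity, for each animal. Sort these averages by operator, depth, reference and rig. Flipped waveforms point to depth or sign convention, while small ones despite clear on and off firing suggest the reversal zone or reference. If any cohorts were juveniles, sort by age too. In two-week-old rat somatosensory cortex under urethane, immature middle-layer currents leave the reversal around layers 4 to 5, so a depth that is negative in adults can be flat or positive. Use a consistently deep channel where available, and correct known inversions.

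The next candidate is brain state. Light anaesthesia, spontaneous activated periods under urethane and deep burst suppression all yield Hilbert phases without a regular slow oscillation. If population firing lacks rhythmic silences, suspect this. Keep only epochs with clear up and down alternation, using the same criteria throughout. Then check the processing: use zero-phase filtering, compare hardware high-pass settings, which can shift phase substantially near 1 Hz, and confirm that spikes and field stay aligned to the end of each file.

If no field channel is usable, define the cycle from population firing, leaving out the unit being tested, or from the envelope of high-frequency field activity. Avoid rotating each unit to its own preferred phase, which manufactures a pooled peak. Because the waves are asymmetric, correct for uneven phase occupancy, then compare locking with pairwise phase consistency and summarise by animal. Exclude sessions with no sustained slow oscillation.

For future recordings, standardise a deep field channel (layer 5 in adults, probably layer 6 in such juveniles), the reference site and acquisition filters, and check during the experiment that firing coincides with the negative deflection.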